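Rising colony counts from irradiated soil look like proof that the bacterium you added is thriving. Yet radiation can spare tough natives such as *Deinococcus*, which may multiply in the moistened soil and swell the tally. Incubating and plating soil with nothing added is how you find out.

What carries beyond microbiology is that a treatment can remove most of an activity while leaving enough, given time, to distort a measurement.

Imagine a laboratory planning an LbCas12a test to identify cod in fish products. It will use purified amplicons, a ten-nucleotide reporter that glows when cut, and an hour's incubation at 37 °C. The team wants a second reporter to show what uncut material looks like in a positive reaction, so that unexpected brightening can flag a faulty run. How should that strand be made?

Whatever protects it will be trusted to be absolute, and any shortfall will build up as the reaction proceeds. Chemical modification stands where irradiation stood, with leftover cleavage as the survivors. A leaky strand would brighten in true positives, and good runs would be rejected as contaminated. Unlike the soil, though, it won't be exposed by a blank alone, because the enzyme needs target to become active.

The familiar protections, 2′-O-methyl and phosphorothioate, can both be cut by activated LbCas12a even when they cover the whole strand. The team should order locked nucleic acid at all ten positions, the only one of these three chemistries found to protect completely. Partial substitution just slows or repositions the cuts.

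Because other laboratories' results are mixed, they should challenge 200 nM reporter with 50 nM enzyme, 50 nM guide and 20 nM target for over an hour. It should match its no-target baseline while plain DNA lights up, and remain whole on a denaturing gel.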